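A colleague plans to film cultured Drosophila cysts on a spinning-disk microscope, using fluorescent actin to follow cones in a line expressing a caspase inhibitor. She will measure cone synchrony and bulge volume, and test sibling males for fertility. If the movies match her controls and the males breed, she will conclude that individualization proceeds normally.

That conclusion needs electron microscopy. Synchronized cones, large bulges and fertility can coexist with defects in around half the cysts, though how often is unknown. She should compare mature cysts in experimental and matched control testes, scoring membrane enclosure and cytoplasm removal separately.

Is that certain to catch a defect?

No. A few testes reveal large defects, while small ones take more males.

She should report a defect if either fault clearly exceeds control levels. With movies and matings alone, she should report just cone appearance and fertility.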